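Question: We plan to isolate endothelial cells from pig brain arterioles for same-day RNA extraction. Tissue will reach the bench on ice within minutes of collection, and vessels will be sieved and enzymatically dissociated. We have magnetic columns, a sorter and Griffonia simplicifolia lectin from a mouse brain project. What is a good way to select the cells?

Best answer: Decay in transit is the usual fear with pig tissue, but your quick, cold transfer covers it.

I'd think harder about selecting with one marker whose record comes from another animal. Unsurveyed cell types may share it, and their traits get attributed to your target. A genetic tag for skin touch cells, used in the mouth, can mostly label other pressure-sensitive cells. With the lectin, you might similarly call muscle RNA endothelial.

In rat brain arterioles digested with Liberase TM and trypsin, it can bind smooth muscle rather than CD31-positive endothelium. That is unexplained and inconsistent across labs, so in pig it is only a possibility. Co-stain an aliquot with lectin and a pig-reactive CD31 antibody. If they separate, sort on CD31, excluding myeloid cells, and compare both fractions by quantitative RT-PCR. Your endothelial fraction should be depleted of ACTA2 and MYH11.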